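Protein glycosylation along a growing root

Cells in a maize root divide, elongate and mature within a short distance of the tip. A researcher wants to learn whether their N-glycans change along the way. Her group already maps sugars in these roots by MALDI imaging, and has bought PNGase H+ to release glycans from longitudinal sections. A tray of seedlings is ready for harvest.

The usual approach is to cut fresh-frozen sections, but in plant tissue these can give no identifiable N-glycans. Without crosslinking, glycoproteins may be lost in the washes, or their glycans may be out of reach after dehydration.

The better starting point is 24 hours in 10% formalin, followed by paraffin embedding. Sections of 7 µm are mounted on indium tin oxide slides, heated, dewaxed and rehydrated. They are then steamed for 30 minutes in citraconic buffer near pH 3 and moved straight to a desiccator. The water exchange familiar from PNGase F protocols is omitted because PNGase H+ is most active near pH 2.6. The enzyme is sprayed at about 100 U/mL and left for two humid hours at 37°C, after which CHCA matrix is applied for positive-mode imaging.

This advice rests on slender evidence from nodules, and experience elsewhere is mixed. Before processing the whole tray, verify that one root shows xylosylated and core-fucosylated glycans, with no signal in cracks. Reserve separate frozen roots for sugar mapping, since processing extracts small metabolites.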